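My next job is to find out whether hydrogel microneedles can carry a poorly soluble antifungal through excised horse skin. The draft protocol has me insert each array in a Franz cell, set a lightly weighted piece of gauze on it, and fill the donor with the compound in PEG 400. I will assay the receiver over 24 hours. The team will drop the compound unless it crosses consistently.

Consistency is the criterion, so I cannot let the apparatus supply the inconsistency. On piglet skin under this solvent, hydrogel arrays beneath a light, unattached weight sometimes finish displaced and unswollen. Those cells give essentially nothing, even with a compound that crosses well next door. I cannot tell in advance whether gauze on horse skin will do the same.

I will therefore begin with two small sets of cells, using one insertion procedure. One set gets the gauze. In the other, each inserted array gets a 0.5 mm spacer ring, leaving space to swell, and a stiff open grid clamped down by the donor chamber before the solution goes in. This arrangement retains most arrays on pig skin, although I may have to resize it.

At takedown, now and in later runs, I will record whether the needles are still in the skin. An empty receiver under a dislodged array will count as a mounting failure. I will keep the gauze if it retains every array, and otherwise test the antifungal under the grid if that retains more.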